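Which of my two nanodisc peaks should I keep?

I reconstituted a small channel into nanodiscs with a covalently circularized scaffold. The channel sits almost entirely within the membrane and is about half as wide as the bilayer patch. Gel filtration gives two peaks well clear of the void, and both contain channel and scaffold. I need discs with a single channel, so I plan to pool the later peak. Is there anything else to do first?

Keep both, because your single channels may be in the earlier peak. A circularized belt cannot lengthen, so a second channel gets in by replacing lipid. With a fit as tight as yours, that can give a compact oval disc that elutes later, even alongside single-channel discs made with a smaller scaffold. Provisionally label the early peak as one copy and the late peak as two. Evidence for this reversal is limited, so count the channels in cryo-EM class averages from each pool before discarding either.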